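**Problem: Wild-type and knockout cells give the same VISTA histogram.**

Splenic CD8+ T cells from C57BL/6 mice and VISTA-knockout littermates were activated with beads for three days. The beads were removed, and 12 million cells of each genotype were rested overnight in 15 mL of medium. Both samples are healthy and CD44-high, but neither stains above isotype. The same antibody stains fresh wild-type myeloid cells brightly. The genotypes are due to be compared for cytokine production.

**Likely cause:** The rest was too dilute. Activated mouse CD8+ cells can retain VISTA, but lose it within 24 hours below roughly 3 × 10⁶/mL. These sat at 0.8 × 10⁶/mL, so extra staining antibody will not help.

**Remedy:** Repeat, limiting the volume in mL to the live count divided by 3 × 10⁶. Here that means at most 4 mL, distributed into 96-well plates. Maintain that density through the cytokine assay. The cutoff comes from a single laboratory, so confirm that wild-type cells stain above knockouts before comparing function.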